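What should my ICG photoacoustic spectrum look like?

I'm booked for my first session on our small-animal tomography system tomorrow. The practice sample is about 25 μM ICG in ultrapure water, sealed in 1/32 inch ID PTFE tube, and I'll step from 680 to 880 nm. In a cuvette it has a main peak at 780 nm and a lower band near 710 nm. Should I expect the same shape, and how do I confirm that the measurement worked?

Probably not. Expect the maximum at roughly 800 nm, two bands of more similar height, and a doughnut-shaped cross-section. ICG coats PTFE and is thought to aggregate on it. You might guess that dimers would push the peak blue, but that reasoning concerns free solution and misses the wall. The exact shift isn't well established across setups, so check yours.

Bring three more lengths of that tube. Fill one with water, one with copper sulfate and one with nickel sulfate, matching the salts to your dye's peak absorbance and saving their cuvette spectra. Scan everything together under comparable light.

The most useful check is simply looking at the slices. A doughnut for ICG alone points to adsorption, whereas doughnuts for every absorber point to the detector or reconstruction.

Next, draw regions that include the walls, subtract background, and calculate corrected signal = sample signal × copper absorbance / copper signal. When corrected nickel overlays its cuvette curve, your measurement has worked, even if ICG remains shifted. Just don't save a shifted doughnut's spectrum as your reference for free or injected dye.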